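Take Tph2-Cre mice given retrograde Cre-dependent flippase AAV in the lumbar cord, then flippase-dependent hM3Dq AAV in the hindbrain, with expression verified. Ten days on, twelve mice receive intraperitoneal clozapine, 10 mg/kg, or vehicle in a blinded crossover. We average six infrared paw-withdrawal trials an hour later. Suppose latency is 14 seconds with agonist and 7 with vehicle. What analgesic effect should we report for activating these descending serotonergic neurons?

Your two sessions differ in two ways: the hM3Dq neurons are activated, and the whole mouse is exposed to 10 mg/kg clozapine. The crossover cancels differences between animals and the effects of injection, but clozapine's own actions occur only on the agonist day, so they stay in the difference.

To matter, those actions would need to add a few seconds to withdrawal, and at this dose that is likely. Clozapine is usually given at roughly 0.01 to 0.1 mg/kg to activate DREADDs. Your dose would be a familiar one for clozapine-N-oxide, but for clozapine itself it is about a hundred times higher or more. Through histamine, adrenergic, muscarinic, serotonin and dopamine receptors, it causes marked sedation and reduced movement in mice, and it can alter nociception directly. These effects will still be present at one hour and could plausibly account for the entire seven seconds.

Clozapine at this dose also lowers body temperature. If the paws start cooler, the infrared source takes longer to bring them to threshold, which again can mimic analgesia. Verified expression, blinding and averaging six trials remove neither bias, and visible sedation may well unblind the tester.

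You can't report an analgesic effect of these neurons from this comparison. What you have is that 10 mg/kg clozapine increased latency from 7 to 14 seconds in hM3Dq-expressing mice, and I would expect mice without the receptor to slow substantially too. Repeat with about 0.1 mg/kg clozapine or less, or low-dose deschloroclozapine, and put reporter-only mice through the same surgery and crossover, checking rotarod performance and paw temperature. The effect to report is the agonist-minus-vehicle change in hM3Dq mice minus the same change in those controls.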